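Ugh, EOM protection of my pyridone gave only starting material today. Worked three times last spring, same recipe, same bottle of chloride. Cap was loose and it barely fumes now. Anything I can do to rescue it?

Your EOM chloride has most likely hydrolysed or evaporated through that loose cap. Replace it rather than redistilling, since it may contain highly carcinogenic bis(chloromethyl) ether. Your pyridone should be fine.

1. To confirm, run a proton NMR in dry CDCl3. The reagent's chloromethyl singlet, near 5.5 ppm, will be weak or missing.
2. If the reaction is unquenched, add fresh chloride and base at 0 °C in your usual amounts. Otherwise, recover and dry the pyridone, then retry on 50 mg.
3. If fresh reagent also fails, check for wet solvent or tired base, especially NaH.

If you can't wait, borrowed MOM or SEM chloride usually works similarly. Quench the old reagent into stirred, cold aqueous ammonia in the hood, and store the new bottle cold and tightly sealed.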